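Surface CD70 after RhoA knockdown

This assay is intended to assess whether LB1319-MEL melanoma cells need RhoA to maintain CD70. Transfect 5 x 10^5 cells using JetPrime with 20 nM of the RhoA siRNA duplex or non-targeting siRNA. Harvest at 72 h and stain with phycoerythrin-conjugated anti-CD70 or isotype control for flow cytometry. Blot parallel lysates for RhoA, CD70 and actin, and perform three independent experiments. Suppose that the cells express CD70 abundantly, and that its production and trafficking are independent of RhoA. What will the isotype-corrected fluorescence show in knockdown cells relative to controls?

Let's start with what the cytometer sees. Phycoerythrin signal reflects antibody bound to each intact cell, plus autofluorescence and nonspecific binding. Subtracting each condition's own isotype signal removes most of that background, and with abundant CD70 any remaining mismatch is small. We are essentially measuring accessible CD70 per cell, so we need to ask what could change it when its production and trafficking do not depend on RhoA.

One possibility is cell size. RhoA supports contractility and cytokinesis, so knockdown could produce larger or binucleate cells carrying more antigen. But we stain cells in suspension, where differences in spreading largely disappear, and RhoA's close relatives often provide some cover during division. To shift the median substantially, much of the population would have to enlarge. A minority of binucleate cells would mostly add a tail, which we could recognise by scatter and largely exclude by gating on live single cells.

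Another possibility is the siRNA itself. A single duplex at 20 nM can repress unintended transcripts, and the non-targeting control does not share its seed sequence. However, it would have to hit CD70 or an important regulator strongly enough to change an abundant protein, and nothing here suggests that it does. General transfection stress should be similar in both arms. A second duplex or a rescue would become important if we saw a drop, but we have no reason to predict one.

We therefore expect isotype-corrected fluorescence to be about the same in knockdown and control cells, with a ratio near 1 and both well above the isotype signal. The blot should show reduced RhoA with unchanged CD70 relative to actin. Provided that depletion is substantial, we would correctly conclude that these cells maintain surface CD70 despite losing most of their RhoA over 72 h.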